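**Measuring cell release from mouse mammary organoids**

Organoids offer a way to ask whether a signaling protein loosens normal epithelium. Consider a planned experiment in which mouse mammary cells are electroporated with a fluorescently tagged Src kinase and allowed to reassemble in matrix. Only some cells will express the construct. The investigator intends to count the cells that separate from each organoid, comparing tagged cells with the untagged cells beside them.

Untagged cells are a valid reference only if the transfection leaves their behavior unchanged. This condition fails in spheroids of the human carcinoma lines SCC38 and SCC42B transiently expressing GFP-FAK. Transfection promotes shedding there, yet most shed cells lack the reporter, so a comparison within the spheroid suggests that the construct prevents it. Mouse organoids expressing Src may behave differently, but the precedent is a reason to check.

With each electroporation, prepare separate organoids carrying the fluorescent tag alone, at similar size and efficiency. Record every cell's reporter status and whether it is interior, at the edge or detached. Calculate the detached fraction, which is the number detached divided by the number counted, for the whole population, the tagged cells and the untagged cells. Subtract the corresponding control fraction from each, keeping independent electroporations separate. Ratios are unsuitable because controls may release no cells.

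An internal comparison remains reasonable where untagged cells behave alike in the two cultures. Base the main conclusion on the whole-population difference, and use the two subgroups to show where it arises.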